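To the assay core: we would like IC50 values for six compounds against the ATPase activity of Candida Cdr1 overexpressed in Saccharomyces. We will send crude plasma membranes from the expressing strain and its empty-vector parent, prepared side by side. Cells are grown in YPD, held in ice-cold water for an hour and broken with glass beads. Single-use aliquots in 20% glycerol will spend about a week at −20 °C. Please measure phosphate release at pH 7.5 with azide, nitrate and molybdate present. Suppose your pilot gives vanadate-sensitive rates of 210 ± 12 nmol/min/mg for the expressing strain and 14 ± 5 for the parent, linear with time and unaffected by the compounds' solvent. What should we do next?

The expressing membranes give 210 nmol/min/mg against 14 for the parent, so about 196, or 93% of the vanadate-sensitive signal, goes with Cdr1 expression. With scatter of about 12, that leaves ample room to define an inhibition curve.

Phosphate release from crude membranes only reports on a pump when that pump dominates the other ATPases present. The obvious competitor is Pma1, which is abundant and also sensitive to vanadate. However, the hour in cold water should leave it in its less active, glucose-starved state, and pH 7.5 is well above its optimum. The low parent rate shows that little of it is contributing. Overexpression could alter Pma1 levels somewhat, but a change large enough to explain a fifteenfold difference is implausible.

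Mitochondrial ATPase, vacuolar ATPase and phosphatases are covered by azide, nitrate and molybdate, so further purification would gain little. A week at −20 °C might cost some activity, but the glycerol and single-use aliquots limit that risk, and the pilot shows that plenty remains. Linearity with time argues against substrate exhaustion or decay during the reaction, and the solvent has already been cleared.

Cdr1 hydrolyzes ATP briskly without added transport substrate, so no activator is needed. A compound could block efflux while sparing hydrolysis, but the request is for ATPase potency, which this assay measures directly. The one thing the pilot has not encountered is the compounds themselves, which could absorb light, precipitate or disturb color development.

We should go ahead with the six IC50 determinations under the pilot conditions, using about ten concentrations in triplicate at constant ATP and solvent. I would subtract the vanadate-sensitive rate of parent membranes treated alike, normalize to solvent controls and fit each curve, reporting a lower bound wherever inhibition falls short of half. The only added check is a membrane-free phosphate standard containing each compound at its highest concentration. I am confident that these preparations are suitable, although whether all six compounds inhibit remains to be seen.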